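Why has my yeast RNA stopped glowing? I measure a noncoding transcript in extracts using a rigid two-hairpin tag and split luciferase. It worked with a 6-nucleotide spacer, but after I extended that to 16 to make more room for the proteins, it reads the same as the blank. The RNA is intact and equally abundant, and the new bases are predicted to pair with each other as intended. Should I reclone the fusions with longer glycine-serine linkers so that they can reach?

Try making the RNA spacer longer still. Your ten new nucleotides form five base pairs, and at roughly 33 degrees each, they swing one hairpin almost halfway around. That can kill complementation even with generous protein linkers.

Coming back around takes about 18 to 22 added nucleotides, so test total lengths of 24, 26 and 28 alongside 6 and 16, using equal RNA amounts. Expect partial recovery, since the realigned halves sit farther apart. These lengths may shift in your scaffold. A rebound would support this explanation, and if everything stays dark, check for misfolding.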